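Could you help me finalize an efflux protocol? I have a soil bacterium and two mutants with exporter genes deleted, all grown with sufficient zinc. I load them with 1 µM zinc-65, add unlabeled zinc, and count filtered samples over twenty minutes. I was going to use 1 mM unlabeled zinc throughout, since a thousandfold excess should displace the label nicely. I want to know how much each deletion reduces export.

Hold off on 1 mM until you know what each strain tolerates. The cells take up the unlabeled zinc, and if it enters faster than they can export it, it can inhibit them and dilute the tracer competing for exporters. Both effects slow label loss, so your mutants could look more defective than they are.

1. Measure the zinc concentration that halves growth (IC50) for all three strains in your assay medium. Deleting exporters can lower it more than a hundredfold.

2. Start at about a tenth of each IC50, keeping a large excess over the tracer. Include a lower dose, a higher dose and an unchased control.

3. Measure total zinc per cell by ICP-MS before and after every chase. This is the essential addition, because your counter cannot see unlabeled zinc piling up.

4. Estimate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. If it is substantial, you are measuring net efflux. Run a parallel chase with 100 µM EDTA to suppress uptake without adding metal.

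5. Fit C(t) = C0 × exp(−kt) to the cell-associated label and calculate the initial rate as k × C0. Compare k and the retained fraction too, since a fitted C0 above the measured load inflates the rate.

6. If a dose slows label loss while total zinc soars, treat it as overload and use a lower one. It does not show that total export fell, because tracer flux is total flux multiplied by the labeled share of the exportable pool.

A tenfold stronger chase that reaches the IC50 can cut measured efflux by roughly 40%. The evidence for this is narrow, and strains with ample export capacity may not slow at all, so let your own dose series decide.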